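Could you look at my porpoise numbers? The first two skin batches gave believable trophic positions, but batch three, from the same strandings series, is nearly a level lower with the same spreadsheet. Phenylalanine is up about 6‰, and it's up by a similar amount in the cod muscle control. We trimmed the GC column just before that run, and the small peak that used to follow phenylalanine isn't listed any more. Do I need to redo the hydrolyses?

No, the hydrolyses are very probably fine. My bet is that the small peak has merged with phenylalanine since the trim and is being integrated with it. The cod shifting too makes this analytical, and 6‰ on phenylalanine lowers trophic position by about 0.8, which matches your drop.

Overlay the cod chromatograms from before and after the trim, looking for a wider peak, a shoulder or a distorted 29/28 ratio trace. Check the peak assignment too, because trimming brings retention times forward and the software may now be labelling the neighbour as phenylalanine. If so, reassigning it may be all you need.

If they have merged, enter the new column length in the GC method, check the flow and leak test the connection. Then slow the ramp through that region, to perhaps 2 or 3°C per minute, or add a short hold. Test on the cod, since a pure standard mix may lack the interfering compound. Once the small peak is back and the cod reads normally, reinject batch three, derivatising fresh hydrolysate if the vials have aged. If separation won't return, replace the column.

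Don't subtract 6‰ or force a split through overlapping peaks, as the bias varies between samples. Meanwhile, keep the hydrolysates and derivatives in the freezer.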